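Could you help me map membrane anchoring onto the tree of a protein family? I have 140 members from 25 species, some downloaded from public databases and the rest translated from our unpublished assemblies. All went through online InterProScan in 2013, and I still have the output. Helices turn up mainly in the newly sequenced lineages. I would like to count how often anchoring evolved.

The usual approach scores each helix as present or absent and reconstructs ancestral states, but it assumes every sequence was tested. The web service of that period could omit transmembrane predictions, without warning, for queries identical to UniProt entries. Licensing was blamed, and a one-residue edit restored the predictions. Novel sequences escaped, so your apparent gains may simply trace which proteins were unpublished.

1. Recode the negatives as undetermined for anything that might have matched UniProt.
2. Run TMHMM and SignalP directly on all 140 originals, retaining InterProScan for domains. This step matters most.
3. If you must use InterProScan alone, disable precalculated lookup and confirm the predictors are available. Failing that, submit copies carrying one recorded conservative substitution away from termini, hydrophobic stretches and catalytic motifs. Build the tree from the originals.
4. Verify complete ends against homologs, and distinguish N-terminal signal peptides from anchors.
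5. Count transitions using the new calls.

No failure rate is known. To test your version, submit a known UniProt membrane protein unchanged and edited, and see whether only the edited one shows helices.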